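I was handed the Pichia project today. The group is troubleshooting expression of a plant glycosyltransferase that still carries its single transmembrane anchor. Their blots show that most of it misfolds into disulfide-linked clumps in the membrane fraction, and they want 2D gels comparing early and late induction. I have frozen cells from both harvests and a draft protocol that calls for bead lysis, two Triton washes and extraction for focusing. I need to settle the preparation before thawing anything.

I'll drop those washes. Triton can make anchored aggregates grow until focusing buffer cannot dissolve them, which would leave my enzyme in the discarded pellet. Instead, I'll collect membranes without detergent and put them straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT for an hour at room temperature. The evidence is narrow and may not cover this enzyme, so after spinning for 45 minutes at 16,000 × g, I'll blot matching proportions of supernatant and pellet, boiling the pellet in SDS with DTT first.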